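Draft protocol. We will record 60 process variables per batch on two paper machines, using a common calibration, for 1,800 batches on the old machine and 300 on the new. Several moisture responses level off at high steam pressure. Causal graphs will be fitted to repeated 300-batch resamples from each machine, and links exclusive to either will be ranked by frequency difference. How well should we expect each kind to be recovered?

Comments. The draft levels two unequal records down to the shorter. This keeps the longer record from appearing richer merely because it resolves more, but gives up the resolution needed to see what really is special about it.

Links exclusive to the new machine lose no supporting data. Those exclusive to the old must be found with a sixth of its batches, so I suspect that many will be missed, understating its peculiarities. In sparse linear Gaussian networks, that sacrifice is usually a bad bargain. Your saturating responses fall outside those conditions, so it needs checking here.

1. Simulate network pairs with known differences, saturating responses, and 1,800 and 300 batches.
2. Compare matched and full-size resampling in each direction by AUROC and precision-recall area. Use the following schemes unless the results contradict them.
3. For old-machine links, bootstrap both records at full size, with replacement, and rank by old frequency minus new.
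4. For new-machine links, repeatedly draw 300 old batches without replacement, and subtract their edge frequencies from the new machine's bootstrap frequencies.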